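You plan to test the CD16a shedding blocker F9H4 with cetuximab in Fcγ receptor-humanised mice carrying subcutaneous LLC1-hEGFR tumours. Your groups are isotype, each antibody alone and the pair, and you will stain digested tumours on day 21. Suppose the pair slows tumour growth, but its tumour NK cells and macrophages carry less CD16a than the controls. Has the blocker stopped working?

Surface CD16a reflects synthesis, internalisation, cleavage and which cells are present, so a low value does not identify its own cause. In this model, the combination lowers CD16a on tumour NK cells and macrophages while inhibiting growth. In the same animals, the blocker prevents the loss that cetuximab causes on blood NK cells. Why the tumour differs is unsettled.

To check the blocker:

1. Collect blood with the tumours from all four groups.
2. Stain both with a CD16 clone that does not compete with F9H4, and calculate the percentage of live NK cells that are positive.
3. Confirm that cetuximab alone lowers the blood value relative to isotype.
4. Test whether adding F9H4 prevents that fall.

Use NK cells for this comparison, because blood monocytes may have no loss to rescue. Blood rescue probably reflects reduced cleavage, but staining cannot prove that or show what the blocker does inside tumours.

If the blood loss is prevented, record the blocker as systemically active and keep it, despite the low tumour staining.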